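How much does a good fit vouch for? I've been reading about polymer films that flatten under surface tension. On a nonstick coating they also slide, and a model that forbids sliding explains the extra speed with a viscosity severalfold too low. The cure is to measure viscosity on bare silicon, then fit the slip.

Then polymerases. When one extends a mismatch slowly, its rate can follow a clean saturation curve whose midpoint badly understates nucleotide affinity, possibly because a second nucleotide speeds the reaction. If so, both cases have a process missing from the equation and turning up in a fitted constant.

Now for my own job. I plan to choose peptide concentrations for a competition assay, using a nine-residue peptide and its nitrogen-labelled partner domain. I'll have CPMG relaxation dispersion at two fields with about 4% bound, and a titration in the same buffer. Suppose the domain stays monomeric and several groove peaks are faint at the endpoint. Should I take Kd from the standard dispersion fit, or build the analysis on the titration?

The standard fit also forbids something: any difference in relaxation rate, R2, between free and bound protein. Whatever it can't express there must be expressed by another parameter. My faint peaks suggest exchange among bound conformations, which is my version of sliding, and the bound population is as exposed as the viscosity or the midpoint.

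The analogies don't give the direction, but here the population is known to fall. Even for a short, weak binder, Kd can come out about tenfold high with correct shift differences, though that size rests on one domain. I'd put far too much peptide in the assay.

So I'll build on the titration. I'll check that the faintness exceeds residual free-bound broadening, get Kd from fast-exchanging peaks, and calculate the bound population from it and the total concentrations. With that population fixed, I'll fit both fields together, letting free and bound R2 vary separately.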